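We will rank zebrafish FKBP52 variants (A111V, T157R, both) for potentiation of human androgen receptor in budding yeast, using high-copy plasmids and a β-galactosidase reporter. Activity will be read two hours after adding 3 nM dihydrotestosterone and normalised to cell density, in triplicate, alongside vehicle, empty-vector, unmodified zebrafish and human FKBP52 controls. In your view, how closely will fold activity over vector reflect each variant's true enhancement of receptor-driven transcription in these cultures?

Let's follow the signal from hormone to enzyme. Dihydrotestosterone activates the receptor, FKBP52 improves its hormone response through Hsp90, and stable β-galactosidase accumulates. We might worry that yeast lacks the vertebrate chaperone setting, but that would matter for extrapolating to fish or human cells. We are asking about these cultures, and human and unmodified zebrafish FKBP52 give us benchmarks in the same host.

Next we check the supposedly inert parts. Some steroid may stick to plastic, and its solvent could affect yeast, but both apply equally across strains. A dose of 3 nM should leave room to see potentiation, and vehicle reveals any enzyme made independently of hormone. High-copy plasmids can slow growth, but we have an empty-vector control, density normalisation and only two hours of induction, so that bias should be small beside severalfold potentiation. Variants could also accumulate to different levels, which would affect our explanation of their activity, although the transcriptional enhancement would still be real.

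So we should expect fold activity over vector, with any appreciable vehicle background subtracted, to track each variant's true enhancement closely at this dose. We can use it to rank the variants as planned.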